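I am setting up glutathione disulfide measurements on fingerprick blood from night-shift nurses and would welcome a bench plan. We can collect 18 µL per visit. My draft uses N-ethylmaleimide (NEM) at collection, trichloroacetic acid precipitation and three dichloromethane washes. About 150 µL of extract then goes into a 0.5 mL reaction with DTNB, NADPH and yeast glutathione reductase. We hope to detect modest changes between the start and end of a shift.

Change the washes to 1-octanol. Your reaction is 30% extract, so dichloromethane will cost about half the rate, probably by dissolving in the water and inhibiting the reductase. Matched standards cannot restore that sensitivity, and chloroform or ethyl acetate would be worse. Octanol keeps about 95%.

1. Dilute the blood tenfold at once in hypotonic buffer with 2–2.5 mM NEM. Wait two minutes, add trichloroacetic acid to 1.5–2%, and centrifuge.
2. Give 150 µL of supernatant three two-minute extractions with 750 µL of octanol. Each time, spin for 30 seconds at 10,000 × g and discard the top layer. Evaporation is unnecessary.
3. Neutralize with 350 µL of 0.2 M phosphate, pH 7.4, plus 5 µL of 2 M Tris base.
4. Add DTNB and NADPH (0.15 mM each) and reductase (0.2 U/mL). Follow absorbance at 412 nm for two minutes at constant temperature.
5. Subtract the blank, calibrate against identically processed standards, and normalize to hemoglobin.

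Before recruiting, check that a processed standard runs nearly as fast as one in plain buffer.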